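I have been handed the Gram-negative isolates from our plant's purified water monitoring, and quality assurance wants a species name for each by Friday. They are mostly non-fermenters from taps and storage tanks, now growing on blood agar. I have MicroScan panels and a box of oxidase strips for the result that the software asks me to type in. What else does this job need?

Water could easily yield *Stenotrophomonas maltophilia*, whose oxidase reading can vary between products. One positive entry can make MicroScan name another non-fermenter despite correct wells. My clear-cut *Pseudomonas aeruginosa* and *Escherichia coli* controls won't expose that.

So I need another manufacturer's product. I'll try both on those controls and ideally ten or more confirmed *S. maltophilia*, favoring whichever passes the controls and reads that species negative. The evidence is thin, so my own check matters. I'll retest suspect positives with the other product, keep those both confirm, and otherwise recalculate using the better-verified reading.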